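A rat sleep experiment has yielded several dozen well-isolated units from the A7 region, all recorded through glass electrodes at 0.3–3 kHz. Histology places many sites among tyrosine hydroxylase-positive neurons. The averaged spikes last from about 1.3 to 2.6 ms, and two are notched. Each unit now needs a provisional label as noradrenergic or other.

**Cause:** Duration and notches cannot settle these labels. Ordinary spikes can stretch to noradrenergic widths, while noradrenergic spikes may be smooth. Relative trough timing separates them better.

**Fix:** Flip spikes peak-up where necessary. Divide the onset-to-trough time (D3) by the time from onset to the zero crossing after the peak (D2). Flag ratios over about 1.7, notched or not, and label those recorded among stained neurons putative noradrenergic.

**Check:** The threshold has not been independently validated. Shift it to the gap in your ratio histogram, and withhold labels if the distribution is continuous.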